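Dear student,

Reading a gene-silencing screen hastily, you might decide that a hit matching the control RNA leaves reporter expression intact. But that control can depress expression too, possibly through a chance match to a host gene. Both may be low.

Similarly, changing the medium on Chlamydia-infected cells weakens their extra histone methylation, perhaps by replenishing cofactors. A drug delivered in fresh medium then has less to suppress. Each time, the yardstick has absorbed some of the effect. Now consider your plan.

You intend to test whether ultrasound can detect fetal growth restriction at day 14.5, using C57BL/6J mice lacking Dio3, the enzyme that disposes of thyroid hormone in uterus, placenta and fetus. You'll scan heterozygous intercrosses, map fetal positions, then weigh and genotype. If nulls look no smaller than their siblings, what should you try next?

Your reference shares the mutants' exposure, so a slowdown common to both would be invisible. The siblings resemble that control RNA, and you might reject a scanner that correctly measures uniformly small fetuses.

At this age, even wild types from Dio3 intercrosses tend to be light, and some are malformed, possibly because hormone exposure changes throughout the litter. Before changing probes, scan new intercrosses alongside wild-type × wild-type pregnancies from the same colony, matching dams for age and parity. Keep your sibling comparison, but also compare scans and weights between crosses, treating each dam as one replicate and leaving the two wild-type groups unpooled.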